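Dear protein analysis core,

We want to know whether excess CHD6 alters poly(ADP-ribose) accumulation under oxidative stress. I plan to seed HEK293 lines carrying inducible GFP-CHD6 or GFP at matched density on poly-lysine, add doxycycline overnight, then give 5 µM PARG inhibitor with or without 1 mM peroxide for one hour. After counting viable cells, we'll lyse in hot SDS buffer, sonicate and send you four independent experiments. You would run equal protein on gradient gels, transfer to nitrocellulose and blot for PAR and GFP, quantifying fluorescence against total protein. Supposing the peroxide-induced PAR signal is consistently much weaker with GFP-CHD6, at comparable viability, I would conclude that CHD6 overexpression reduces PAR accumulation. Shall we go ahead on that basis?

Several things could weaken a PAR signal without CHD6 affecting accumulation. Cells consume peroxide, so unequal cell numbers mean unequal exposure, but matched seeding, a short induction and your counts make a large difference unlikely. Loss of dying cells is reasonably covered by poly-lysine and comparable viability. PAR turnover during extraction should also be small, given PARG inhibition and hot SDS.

That leaves the question of whether CHD6 could weaken the signal in a way that falls outside your claim. It might limit oxidative damage, lower PARP activity or affect NAD supply. Each would leave the cells with less polymer, so each is a possible explanation of reduced accumulation, and you are not proposing to choose among them.

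Such suppression does spoil experiments that need PAR as a ligand. In a co-immunoprecipitation, an overexpressed protein that prevents PAR from forming could wrongly appear unable to associate with it. Your samples are whole SDS lysates, with no capture step and no inference about binding. The amount of PAR is itself the answer. The GFP line receives the same doxycycline, inhibitor and peroxide, while shared gels and total protein normalisation make ordinary handling differences an unlikely cause of a large, repeated drop.

Please go ahead and send the four experiments as described. If the peroxide-induced signal is consistently much weaker with GFP-CHD6 at comparable viability, I would conclude that its overexpression reduces PAR accumulation in these cells with PARG inhibited, leaving the mechanism open.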